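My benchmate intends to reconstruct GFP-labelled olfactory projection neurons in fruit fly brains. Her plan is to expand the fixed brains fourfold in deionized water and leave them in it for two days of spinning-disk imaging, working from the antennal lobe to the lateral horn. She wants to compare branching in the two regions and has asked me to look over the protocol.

First, compare fading with and without 1% (w/w) EDTP (Quadrol). In expanded mouse cord it reduces the late dimming seen in plain water; flies may or may not benefit. Put adjacent expanded slices in fresh water with or without it. Keeping fields and settings constant, image at one hour and after the full two-day light dose. Compare final-to-one-hour ratios, so brightening cannot pass for protection. If EDTP's ratio is higher, she should expand and image in it, rechecking the expansion factor. If not, she should shorten or dim the scan, retaining EDTP only if brightening allows less exposure.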